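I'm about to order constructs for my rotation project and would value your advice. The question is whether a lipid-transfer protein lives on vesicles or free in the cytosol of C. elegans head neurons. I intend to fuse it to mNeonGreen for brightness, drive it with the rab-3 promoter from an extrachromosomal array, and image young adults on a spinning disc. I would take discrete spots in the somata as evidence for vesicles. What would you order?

Order the fusion with monomeric EYFP, and make sure the sequence includes A206K. From an array, mNeonGreen on its own produces foci in some head neuron somata, and you could easily take them for vesicles. A later single-copy version would reduce those foci but wouldn't eliminate them.

Order monomeric EYFP alone as well. It stays diffuse in these cells even when overexpressed, though that was established with the rgef-1 promoter, so confirm it with yours.

If you want mNeonGreen too, you will need its own tag-only line, matched in promoter, expression and age. Look through many of the same neurons, because plenty will lack foci. Keep the two fusions at similar levels. Spots common to both don't depend on mNeonGreen. Spots unique to mNeonGreen call for antibody staining of the untagged protein, as they could be artefacts or truly acidic vesicles in which EYFP goes dark.

Begin with the two monomeric EYFP plasmids, and don't count an mNeonGreen spot as evidence until the other tag or the antibody supports it.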